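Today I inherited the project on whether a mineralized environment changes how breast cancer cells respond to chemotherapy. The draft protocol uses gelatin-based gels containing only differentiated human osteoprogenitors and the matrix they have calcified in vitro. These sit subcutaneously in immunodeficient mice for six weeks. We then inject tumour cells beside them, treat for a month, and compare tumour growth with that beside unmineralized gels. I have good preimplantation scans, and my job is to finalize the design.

The comparison only means something if the mineral lasts through treatment, about ten weeks after surgery. I see no osteoinductive factor in this protocol. Without one, I cannot count on existing mineral to seed more. It tends to remain visible for three weeks and resorb after about five. I could end up comparing two mineral-free sites and wrongly concluding that mineral has no effect.

Finishing by week 3 would leave no room for a month of treatment, so I will add BMP-2 at implantation to obtain lasting bone. That changes the controls, since BMP-2 could make the unmineralized gels form bone too. I will keep those free of it and describe the comparison as an induced bone site against a soft gel site. Host cells may also contribute mineral, so I cannot call it purely human.

Evidence on the timing of loss is sparse. I will pilot both versions with weekly calibrated CT at a fixed threshold, tracking mineralized volume times mean density relative to baseline, and confirm the final mineral by histology.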